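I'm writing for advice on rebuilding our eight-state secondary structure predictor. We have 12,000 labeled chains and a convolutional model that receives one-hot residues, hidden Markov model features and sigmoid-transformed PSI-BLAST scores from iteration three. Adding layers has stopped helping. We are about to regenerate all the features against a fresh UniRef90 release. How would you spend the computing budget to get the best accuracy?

Spend it on saving rounds 1 and 2 and feeding the model both. Further iteration reaches homologs whose local conformation may no longer match the query, so this shorter search may improve accuracy by one to two points. Keeping round 1 matters most, while appending round 3 is unlikely to add much.

Launch full-length queries with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round -out_ascii_pssm chain.pssm`. Leave room for thousands of hits and begin with the conventional inclusion E-value of 0.001. Pilot a handful to see that both matrices are written, substituting the first for the second whenever convergence comes early.

Replace your current profile with the 40 untransformed log-odds, retaining your other features. The sigmoid makes high scores look alike, though removing it offers only a slight, uncertain gain.

Labs disagree about these benefits, so reserve time to validate each round separately, the stack and both scalings. Judge differences across seeds with a bootstrap over chains. Finish with a single evaluation on chains sharing under 25% identity with all training and validation sequences.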